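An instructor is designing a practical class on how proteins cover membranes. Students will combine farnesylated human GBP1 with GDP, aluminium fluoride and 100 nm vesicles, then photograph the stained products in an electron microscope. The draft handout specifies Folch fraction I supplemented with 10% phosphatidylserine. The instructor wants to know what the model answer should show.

**What will the students probably see?**

Most vesicles will be bare. Between them will lie discs about 59 nm wide, each with a hub and outer ring, and short stacks striped at roughly 8 nm intervals. These are free polymers, in which GBP1 hides its farnesyl groups. Negative charge does not ensure binding, so neither the phosphatidylserine nor a PI(4,5)P2 supplement rescues Folch.

**How should the handout change?**

It should specify brain polar lipid extract, although Folch with 25% cholesterol also supports binding. Students should incubate 0.5 mg/ml vesicles with 10 µM protein, 200 µM GDP, 300 µM AlCl3 and 10 mM NaF in magnesium-containing buffer for 10–15 minutes at room temperature. After tenfold dilution and staining, they should look for a fringe roughly 28 nm deep around each vesicle.

**What needs rehearsing before the class?**

Experience differs between laboratories, so the instructor should try the actual lipid lot. FRET between labelled protein and labelled vesicles should increase on activation, and a grid made without lipid will show students what free polymers look like.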